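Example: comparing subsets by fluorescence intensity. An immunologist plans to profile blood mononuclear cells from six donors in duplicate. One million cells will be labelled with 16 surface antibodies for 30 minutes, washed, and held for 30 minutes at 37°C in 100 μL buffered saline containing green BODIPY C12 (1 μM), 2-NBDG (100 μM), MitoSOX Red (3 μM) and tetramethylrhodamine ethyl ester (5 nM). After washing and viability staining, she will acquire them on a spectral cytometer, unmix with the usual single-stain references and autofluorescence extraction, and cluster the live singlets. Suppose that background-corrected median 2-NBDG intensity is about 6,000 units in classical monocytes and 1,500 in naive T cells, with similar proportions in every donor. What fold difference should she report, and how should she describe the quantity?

A spectral cytometer separates dyes by their signatures across many detectors, and the unmixed values are linear in each cell's fluorescence. The closest probes here are green BODIPY and 2-NBDG, but their emission peaks, near 510 and 540 nm, and their excitation profiles differ enough for matched single-stain references to separate them, provided the signals stay on scale. Autofluorescence, which is higher in monocytes, has already been removed. The ratio is therefore 6,000/1,500, or fourfold.

That signal is summed over the whole cell. A monocyte has roughly two to three times the volume of a naive T cell, so size may account for much of the difference. In addition, 2-NBDG can enter independently of glucose transporters, so its accumulation does not give a rate of glucose transport or glycolysis.

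She should average the duplicates, calculate each donor's ratio, and give the geometric mean and confidence interval for the six donors. The appropriate description is "approximately fourfold higher median 2-NBDG fluorescence per cell in classical monocytes than in naive T cells after 30 minutes of labelling."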